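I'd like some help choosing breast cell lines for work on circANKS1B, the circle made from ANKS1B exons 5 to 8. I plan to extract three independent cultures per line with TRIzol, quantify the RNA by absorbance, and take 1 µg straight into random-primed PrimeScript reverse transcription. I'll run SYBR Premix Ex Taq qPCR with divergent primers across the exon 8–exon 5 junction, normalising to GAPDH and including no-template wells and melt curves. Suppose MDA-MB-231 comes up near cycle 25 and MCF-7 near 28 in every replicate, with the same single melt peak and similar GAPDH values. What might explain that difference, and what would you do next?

Let's imagine we chose the wrong line despite clean blanks and matching melts. What could we have missed? Without DNase, some genomic DNA may survive TRIzol, and no-template wells cannot reveal it. But our primers point away from each other on the normal gene. We would need a rearrangement bringing exon 8 close upstream of exon 5, or a misprimed product abundant enough to appear at cycle 25 from trace DNA. With the same single peak in two unrelated lines, both are unlikely.

We could also be counting a linear RNA with that junction, or a template-switching product made during reverse transcription. Such products are usually minor, and they would have to supply most of the MDA-MB-231 signal to erase this gap. Reverse transcriptase can also copy a circle repeatedly, but that should inflate both lines similarly.

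So our likeliest reading is that MDA-MB-231 contains more circANKS1B, roughly eightfold if amplification is near doubling, through greater host transcription, more back-splicing or slower turnover. Next we would sequence the junction product, confirm RNase R resistance against a linear transcript, include a no-RT control, and measure linear ANKS1B. We can provisionally choose MDA-MB-231 for knockdown and MCF-7 for overexpression.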